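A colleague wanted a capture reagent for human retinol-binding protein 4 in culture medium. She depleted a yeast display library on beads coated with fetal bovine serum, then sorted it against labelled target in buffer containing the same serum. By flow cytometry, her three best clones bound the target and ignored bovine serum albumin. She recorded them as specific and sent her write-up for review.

Titrate each clone against purified bovine retinol-binding protein 4 before calling it specific. The serum contained this relative of the target, but depleting and sorting in serum do not guarantee that its binders were removed. A survivor could bind both proteins equally well and still ignore albumin. Use the same assay orientation and fitting model for both, include the unselected scaffold as a negative control, and report Kd(bovine)/Kd(human). A ratio near one means no discrimination. In that case, consider another blocker and counter-selection with the purified bovine protein, then measure again.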